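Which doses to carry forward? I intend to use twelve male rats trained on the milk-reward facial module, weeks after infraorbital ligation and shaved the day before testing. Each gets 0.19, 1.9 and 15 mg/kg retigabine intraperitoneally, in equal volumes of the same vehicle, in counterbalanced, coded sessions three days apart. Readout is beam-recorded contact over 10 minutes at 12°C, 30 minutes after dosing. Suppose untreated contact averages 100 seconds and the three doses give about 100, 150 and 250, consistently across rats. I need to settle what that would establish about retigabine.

I notice there is no vehicle-only session, so I should ask whether the solvent, restraint or needle could change cold tolerance. Injection stress can dampen pain, and an irritating vehicle can discourage drinking. But every dose involves the same handling, vehicle and volume, and 0.19 mg/kg leaves contact at the untreated 100 seconds. A meaningful vehicle effect would have to be cancelled almost exactly by that tiny dose, which is unlikely. Even then, something common to all sessions could not explain the rise from 100 to 250 seconds.

Shaving can irritate the skin, milk can satiate, and repeated testing can teach rats to tolerate the module. With shaving and feeding kept the same before each session, counterbalancing spreads these effects across doses. Three days is also ample washout for a drug with a half-life of hours, so none of this should create a consistent dose ordering.

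What else does retigabine itself do? At 15 mg/kg it can cause sedation and poor coordination, and the beam records presence rather than drinking. To explain the result, a drowsy rat would have to spend an extra 150 seconds resting its face against a cold surface it normally avoids. Sedation more usually reduces this kind of voluntary work, and the increase already appears at 1.9 mg/kg, where motor impairment is unlikely. I therefore favour reduced cold aversion, although recording milk intake and contact at a neutral temperature would check for lingering or increased appetite in the next round.

The result would establish that retigabine dose-dependently increases cold contact in these ligated rats, by about 50% at 1.9 mg/kg and 150% at 15 mg/kg, supporting relief of cold hypersensitivity. It would not show that the effect is specific to nerve injury or has reached its maximum. I would carry forward 1.9 mg/kg as the lowest effective dose tested and 15 mg/kg as the most effective, and drop 0.19 mg/kg.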